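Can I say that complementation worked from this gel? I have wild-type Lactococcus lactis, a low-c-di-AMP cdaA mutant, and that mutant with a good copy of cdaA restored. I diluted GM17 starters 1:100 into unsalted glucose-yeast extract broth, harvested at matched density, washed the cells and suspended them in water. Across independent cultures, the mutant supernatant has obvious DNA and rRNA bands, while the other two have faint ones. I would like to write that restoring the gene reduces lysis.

Yes, you can write that. Faint bands can mislead when cells are harvested from GM17, heart infusion or salted broth, because growth in those media can keep a low-c-di-AMP strain intact in water. Your GM17 was only the starter, however. All three strains did their final growth in unsalted glucose-yeast extract, and the uncomplemented mutant shows that your conditions expose the defect. Read the lanes in the ordinary way: less released nucleic acid indicates less lysis. Show equal loading volumes side by side and describe the difference qualitatively.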